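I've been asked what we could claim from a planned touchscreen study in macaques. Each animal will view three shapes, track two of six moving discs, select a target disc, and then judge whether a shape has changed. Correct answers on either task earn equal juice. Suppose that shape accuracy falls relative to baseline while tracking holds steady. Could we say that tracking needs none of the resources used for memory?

Equal reward doesn't give these tasks equal standing, because one opens and closes while the other waits. The waiting task can take the whole loss, probably because the intervening one gets priority. That pattern is common when humans track during colour retention, even with calibrated difficulty. In monkeys it's only a suspicion, but the shapes do the waiting, so steady tracking might conceal real sharing.

I could report that tracking impairs memory in this sequence. Before claiming independence, I'd need the nesting removed. Shapes and target cues should appear together, both probes should appear together, and only then should a trained signal indicate the one randomly selected judgement. With both baselines near 75% on identical displays, mutual interference should show up as two costs in each animal.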